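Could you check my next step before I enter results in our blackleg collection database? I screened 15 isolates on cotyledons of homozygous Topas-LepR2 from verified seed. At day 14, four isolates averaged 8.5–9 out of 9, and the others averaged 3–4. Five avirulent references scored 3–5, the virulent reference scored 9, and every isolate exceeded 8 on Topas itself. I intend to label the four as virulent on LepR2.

Go ahead with those labels. High scores become ambiguous when the host expresses its resistance gene weakly, as Westar-derived lines can, because some avirulent isolates then produce large lesions. Your gene is in Topas, which expresses it strongly, and your references separate as they should.

Enter the four as virulent on LepR2, since their disease approaches that on the parent. Enter the other eleven as avirulent, since they were restricted despite fully infecting Topas. Store the line name and control scores with each record. There is no need for a second background.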